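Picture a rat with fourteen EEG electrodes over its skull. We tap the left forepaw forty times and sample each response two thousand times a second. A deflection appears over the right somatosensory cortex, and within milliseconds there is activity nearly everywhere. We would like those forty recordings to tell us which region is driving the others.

Run a General Linear Kalman Filter on each tap separately, with both adaptation constants around 0.02. Compute directed connectivity for each, and then average. Why not fit all forty together? At this rate, that model can chase noise, invent connections and lose the real driver, all while fitting beautifully. Averaging separate estimates suppresses those errors, though your peaks come later. If you need joint fitting, downsample with antialiasing to about 500 Hz and cut the lags proportionally. Constants near 0.001 are a slower, less tested alternative. Either way, check that the known driver wins.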